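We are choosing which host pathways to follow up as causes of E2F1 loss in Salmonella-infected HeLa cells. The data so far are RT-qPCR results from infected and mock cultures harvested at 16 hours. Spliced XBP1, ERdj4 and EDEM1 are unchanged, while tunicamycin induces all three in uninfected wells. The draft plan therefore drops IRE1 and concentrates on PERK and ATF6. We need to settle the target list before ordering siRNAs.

Keep IRE1 on the list, because its status is undetermined until you measure its phosphorylation. IRE1 only cuts XBP1 RNA. The ligase RTCB must rejoin it, and RTCB can fall during infection. Meanwhile, phosphorylated IRE1 can signal through TRAF2 to JNK without its RNase. ERdj4 and EDEM1 depend on spliced XBP1, so they add no independent evidence.

1. **Harvest infected and mock cells at about 1, 4, 8 and 20–24 hours.** Collect RNA and protein, adding phosphatase inhibitors to the lysates. The first sample matters because phosphorylation can rise early and then decline. BiP is too late and too nonspecific to substitute.
2. **Blot phospho-IRE1 (Ser724) and total IRE1.** This is the key measurement because it needs no ligation. Calculate (phospho/total in infected cells) ÷ (phospho/total in time-matched mock). Verify the band by knockdown and set the threshold from replicate variation.
3. **Measure splicing, RTCB protein and phospho/total JNK in parallel.** These show whether the two outputs diverge. RTCB loss would be a plausible explanation, though proof requires rescue.
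4. **Test whether JNK activation and E2F1 loss require IRE1.** Both could have other causes. Compare independent siRNAs, KIRA6 (0.5 µM) and the RNase inhibitor 4µ8C (25 µM). Suppression by knockdown and KIRA6, but not 4µ8C, points to kinase signalling. KIRA6 alone cannot decide this, since it also suppresses the RNase and has off-target effects.
5. **Investigate any mismatch.** Adding tunicamycin to infected cells tests their ability to splice. Sorting may reveal differences between infected cells and bystanders.
6. **Score each time point before removing a target.** Reproducibly raised phosphorylation, ideally with IRE1-dependent signalling, means IRE1 is active. Score the RNase separately as active if IRE1-dependent splicing rises. If both stay flat with working controls, record no detectable activation.

Findings differ between laboratories, so confirm the mismatch in our cells before building the project around it.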